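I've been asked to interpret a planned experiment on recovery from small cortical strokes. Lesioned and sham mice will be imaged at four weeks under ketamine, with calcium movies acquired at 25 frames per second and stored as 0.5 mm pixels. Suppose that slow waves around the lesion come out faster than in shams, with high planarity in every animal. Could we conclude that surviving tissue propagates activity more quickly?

I'd be comparing a calculated score between tissues that may differ in more than one of its inputs. The group with more of an overlooked input can win on that alone. White matter MRI has this trouble: dispersed fibres tend to come with sparse myelin, so a slope on dispersion partly reports density.

Here a scar might bend fronts over distances smaller than a pixel. Averaging their differently angled gradients would probably flatten the arrival-time map and inflate speed. I don't know that lesions do this, but we could end up calling disorganisation recovery.

Consistently high planarity wouldn't help me, because coarse sampling straightens complex waves as it speeds them up, and can put the slower group ahead. For now I could claim only greater apparent speed at 0.5 mm. I'll ask for 0.05 mm movies from both groups, bin them progressively to 0.5 mm, and redo detection at every level. I'll write "faster propagation" only if the lesioned mice stay ahead toward the finest level.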